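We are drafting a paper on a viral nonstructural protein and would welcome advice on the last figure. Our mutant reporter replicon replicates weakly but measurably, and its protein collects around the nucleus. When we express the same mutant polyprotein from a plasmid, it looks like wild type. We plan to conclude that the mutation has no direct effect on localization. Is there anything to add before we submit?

Your plasmid result supports only "no detectable difference in this expression system." A localization defect could still appear specifically during replication.

Add a replicon experiment with two mutants from a functionally unrelated region that are just as impaired as yours. At the imaging time, confirm similar viral protein levels and similar replication, calculated as the reporter's fold change from its four-hour input reading divided by wild type's fold change.

Process all three beside wild type and a polymerase-dead background control. Sample positive cells randomly, summarize each cell's shortest punctum-to-nucleus distances, and tally puncta separately. Cells with weak replicons can grow faster, so check confluence effects by electroporating distinguishably tagged wild type and mutant separately and seeding them on one coverslip. First confirm that the tags leave replication unchanged.

Should only your mutant cluster, revise the conclusion, because low replication alone would not account for it. Should the controls cluster too, report specificity as unproven. Experience with this approach varies between groups, so verify the outcome in independent repeats of your own.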